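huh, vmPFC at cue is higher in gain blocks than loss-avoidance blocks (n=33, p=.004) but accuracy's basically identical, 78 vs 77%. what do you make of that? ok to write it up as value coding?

Not yet, because it could just as well be confidence. Gain cues predict better outcomes, but people also feel more confident seeking gains than avoiding losses, even at equal accuracy, and vmPFC activity correlates with both. Matched accuracy only makes a difficulty explanation less likely.

I'd run these checks, in order:

1. Test for graded value within each block type. Fit a learning model and enter chosen value at cue separately for gains and losses, keeping the block means in the model. Value predicts positive slopes in both, with smaller expected losses counting as higher value. So does confidence, which rises with chosen value.
2. If you have confidence ratings, let them compete with chosen value on one cue regressor pooled across block types, with orthogonalisation off. Z-score both within participant and run, since standardising within block type erases the gain versus loss difference. Check their correlation, then test and compare the coefficients. Without ratings, collect them next time after every choice, before feedback.
3. Compare reaction times and add them as a trial-level covariate. People are often slower when avoiding losses, though this can't replace ratings.
4. Model outcomes separately and check their correlation with the cue regressors, since responses to wins can leak into cue estimates when delays are short.
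5. Separate sustained block activity from cue responses if your timing allows. Interleaving gain and loss trials would help next time.

If the value slopes survive confidence, write it up as value coding. Otherwise, or without ratings, report "greater vmPFC cue responses in gain than loss-avoidance contexts at comparable accuracy" and offer value and confidence as interpretations. Which dominates is unsettled, and they may coexist.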